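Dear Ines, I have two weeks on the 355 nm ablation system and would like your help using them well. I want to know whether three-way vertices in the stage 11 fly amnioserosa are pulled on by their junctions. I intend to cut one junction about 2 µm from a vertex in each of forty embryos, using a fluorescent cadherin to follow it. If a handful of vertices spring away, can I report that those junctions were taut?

Not from cadherin alone. Expect most surrounding junctions to move toward the cut within about five seconds. Outward movement is occasional in the amnioserosa and goes with cutting the nucleus beneath the target. We have that from noticing the two together, not from a controlled test, but you should design around it.

Put a histone marker in a second colour into your flies. This matters most, because many nuclei spread beneath adjacent cells and the beam damages material outside its focal plane. Aiming near a vertex does not guarantee clearance.

Collect both channels in stacks spaced at 0.3 µm, and record for each embryo whether a nucleus was cut. Then compare projections from 0.8 s before and 4.8 s after the shot. Film some uncut tissue to measure drift, and cut a few germband junctions to see true recoil on your system.

A vertex that springs away after a nuclear hit gives no clean reading of its junction. Report those cases as nuclear hits, and reserve “taut” for junctions that recoil beyond drift with the nuclei undamaged.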